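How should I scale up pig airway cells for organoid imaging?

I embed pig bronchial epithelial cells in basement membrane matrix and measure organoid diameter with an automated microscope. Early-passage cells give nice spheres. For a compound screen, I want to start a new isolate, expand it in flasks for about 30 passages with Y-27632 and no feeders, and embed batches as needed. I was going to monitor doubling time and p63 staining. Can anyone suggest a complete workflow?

**Best answer:** The decisive choice is to run the flask stage at 2% O₂ and the organoid stage at ambient oxygen. Cells kept in a regular incubator for that many passages make organoids that almost always disintegrate. Your proposed checks would miss this, because doubling time and p63 look much the same at either oxygen level, as do morphology, cytokeratin and E-cadherin. Once those cells are embedded, neither low oxygen nor Y-27632 saves them.

1. Put the new isolate straight into a humidified 37 °C incubator supplied with 2% O₂, 5% CO₂ and balance nitrogen. Return it there after every split.
2. Coat flasks with collagen I. Feed with 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Don't assume a serum-free substitute will sustain growth. A mixture of cell shapes is expected until passages 10 to 13.
3. Freeze stocks regularly so that you can fall back on younger cells. The passage at which trouble starts is unknown.
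4. Embed as usual, then differentiate at ambient oxygen with Y-27632 still in the medium. This favours the largest organoids.
5. Pilot each donor at the passage you will screen, with and without inhibitor. Image for at least three weeks, scoring integrity as well as diameter. Your good early-passage spheres cannot stand in for this, since expansion oxygen makes little difference that early with inhibitor present.
6. Stain for cilia and mucins separately. Expect less differentiation than young cells give, even when everything goes well.

Nobody knows the mechanism, and the evidence comes from a single laboratory. Late cultures also vary, so treat 2% as a starting point. To check it yourself, keep part of the same isolate at ambient oxygen and embed both populations side by side at the final passage.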